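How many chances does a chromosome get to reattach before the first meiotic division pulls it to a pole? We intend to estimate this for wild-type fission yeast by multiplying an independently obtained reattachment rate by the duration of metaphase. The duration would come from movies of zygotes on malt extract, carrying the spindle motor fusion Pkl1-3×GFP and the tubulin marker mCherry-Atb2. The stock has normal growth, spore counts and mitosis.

With a constant reattachment rate k and a metaphase lasting T, the expected number of chances is N = kT.

A movie supplies T as the plateau in spindle length between assembly and anaphase elongation. That plateau belongs to the strain filmed. In fission yeast, Pkl1-3×GFP prolongs meiosis I metaphase and shortens its spindle, while growth, spore counts and mitotic spindle dynamics look normal.

Call the added time d. The proposed calculation returns k(T + d) = N + kd, overestimating the wild-type answer by the fraction d/T. More tagged movies cannot remove this term.

To expose d, film about 20 tagged zygotes and 20 with untagged Pkl1, all carrying mCherry-Atb2 on malt extract. Take stacks every minute for 180–240 minutes at 25°C. Compare length and duration separately for assembly, plateau and elongation.

Only matching phases can stand in for untagged cells, and any replacement tag needs the same comparison. Your calculation requires the affected phase but no motor signal, so take T from the untagged zygotes.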